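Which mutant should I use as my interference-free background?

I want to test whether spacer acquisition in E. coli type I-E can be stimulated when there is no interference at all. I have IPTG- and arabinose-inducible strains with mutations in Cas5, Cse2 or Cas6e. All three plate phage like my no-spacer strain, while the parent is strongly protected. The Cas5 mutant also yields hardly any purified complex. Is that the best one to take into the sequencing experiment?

**Best answer:** You cannot choose yet. Weak interference can leave plaque counts untouched, presumably because repeated infection cycles overwhelm it. If your background retains some, you could wrongly call the acquisition interference-independent. Poor purification does not settle this either, because a complex that purifies badly may still work in cells.

Test the candidates by transformation first, even though the parent's effect will be smaller.

1. Choose a backbone compatible with your resident plasmids. Prepare the empty vector, a derivative with the protospacer and a functional PAM, and an otherwise identical escape derivative, such as one with a first-position seed mismatch.
2. Grow the mutants, parent and no-spacer strain with inducers before making them competent, so that complexes are present when DNA arrives. Start with 1 mM each of IPTG and arabinose.
3. Electroporate separate aliquots with about 10 ng of each plasmid and select for the incoming marker. Use at least three independent batches per strain.
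4. Convert counts to colonies per microgram. Within each batch, calculate I = log10(empty-vector efficiency/target efficiency), which cancels competence differences. Subtract the no-spacer value to correct for plasmid preparation quality.
5. Confirm that the parent gives I near 2 and that the escape plasmid transforms like empty vector in every strain.
6. Set your cut-off from replicate scatter around the no-spacer baseline. Any reproducible, target-specific reduction disqualifies a candidate, however small it is beside the parent's.
7. Accept a candidate only if its confidence interval includes zero and excludes a modest effect, such as threefold (I of about 0.5). That margin is only a working suggestion. Repeat anything ambiguous.

Your Cas6e mutant may simply lack mature guides, so supply them independently of processing before blaming interference itself.

The evidence for this assay's extra sensitivity is thin, and you can check it by running a known weakened control in both assays. Describe your chosen strain as having no detectable interference under these conditions.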